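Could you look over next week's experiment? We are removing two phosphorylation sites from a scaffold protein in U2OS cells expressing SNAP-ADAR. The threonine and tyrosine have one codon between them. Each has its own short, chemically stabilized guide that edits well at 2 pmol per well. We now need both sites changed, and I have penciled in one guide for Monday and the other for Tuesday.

Put both guides in a single mix on Monday, at 2 pmol each. Their footprints overlap, but such guides appear to depart once they have edited, so waiting a day probably buys you nothing. Surviving in the cell does not mean staying bound.

The evidence is limited, so also run each guide with a distant, enzyme-recruiting partner, keeping 4 pmol in total. Block leftover guides with complementary DNA before reverse transcription and compare Sanger G/(A+G) at each site. Return to staggering, or redesign, only if editing suffers specifically when the two neighbors are combined.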